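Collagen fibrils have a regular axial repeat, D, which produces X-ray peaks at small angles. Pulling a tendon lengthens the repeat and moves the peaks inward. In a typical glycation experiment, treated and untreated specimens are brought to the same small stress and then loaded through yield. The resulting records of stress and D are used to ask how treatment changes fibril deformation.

A fibril starting at D₀ extends by D_yield − D₀. Subtracting control from treated gives

Δextension = ΔD_yield − ΔD₀.

Starting shorter therefore adds extension exactly as finishing longer does, and dividing by D₀ to obtain strain cannot separate them. Methylglyoxal can make ΔD₀ negative by 1–2 nm, rivalling native extension to yield.

Hence, measure ΔD₀ first. If it is appreciable, compare absolute D_yield and estimate each term with a confidence interval, leaving strain secondary. Since differentiation removes a constant offset, express stiffness as the maximum dσ/dD in MPa/nm, where σ is smoothed fibril stress.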